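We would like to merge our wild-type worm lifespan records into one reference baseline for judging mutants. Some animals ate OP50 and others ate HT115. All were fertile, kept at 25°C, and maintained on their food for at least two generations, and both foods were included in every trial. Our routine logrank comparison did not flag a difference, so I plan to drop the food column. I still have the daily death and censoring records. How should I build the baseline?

Keep a separate baseline for each food, and test for an early survival difference before considering a merger. At 25°C, K-12-derived foods such as HT115 can reduce deaths before about day 10 relative to OP50, while the OP50 survivors last as long or slightly longer. Logrank can consequently miss a gap of roughly 15% in mean lifespan. Against a pooled baseline, an ordinary mutant could then look long-lived or short-lived purely because of its food.

1. Retain food, trial, day and death status for every worm, including censored animals.
2. Run the generalized Wilcoxon test in R's survival package: `survdiff(Surv(day, dead) ~ food + strata(trial), data = records, rho = 1)`. This weights each death time by pooled survival, emphasizing young adults. Label it post hoc and report the logrank result with it.
3. Estimate the difference in Kaplan-Meier mean lifespan and its confidence interval, and note each food's age at 75% mortality. The interval matters most for your decision. Merging requires it to exclude any difference large enough to affect your mutant calls. A logrank p-value or a single hazard ratio cannot provide that assurance.
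4. Compute daily mortality as −ln(1 − deaths/number at risk). Average over trials, ideally at least five, and graph it against age on a log scale. Look for an early gap that closes and recurs across trials. Parallel lines or a late gap would favor logrank. This check matters because the evidence for early diet effects comes from a single laboratory.
5. Confirm any early effect in a fresh trial with the foods in parallel and Wilcoxon declared primary beforehand. Correct for multiple comparisons if you add other foods.

Meanwhile, compare every mutant with concurrent wild-type controls eating the same bacteria.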